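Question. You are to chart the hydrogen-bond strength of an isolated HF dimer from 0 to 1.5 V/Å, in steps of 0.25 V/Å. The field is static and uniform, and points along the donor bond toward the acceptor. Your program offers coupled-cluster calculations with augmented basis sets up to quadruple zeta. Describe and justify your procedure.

Model answer. Strength is to be compared across conditions that alter the partners themselves as well as the link between them. In such comparisons, a convenient indicator may miss changes spread over the system, or respond to changes that have nothing to do with the link.

Both happen here. The H···F length is known to plateau while polarization strengthens the bond, so it would suggest that the field does little. The donor stretch has the opposite fault, since even a lone HF molecule shifts by roughly 80 cm⁻¹ per V/Å.

Strength should therefore be given as the binding energy relative to monomers in the same field. Disable automatic reorientation, and optimize the linear dimer with CCSD/aug-cc-pVTZ at every point, including zero. Optimize the monomer at each field with its dipole aligned. Compute CCSD(T) energies, extrapolating the triple- and quadruple-zeta correlation energies as (64E₄ − 27E₃)/37. Then plot D(F) = 2E_monomer(F) − E_dimer(F), stating that it includes the cost of deforming and reorienting the monomers.

For corroboration, identify the donor stretch from its displacements, and plot its shift from zero field beside the monomer's. Expect a growing red shift to accompany rising D above about 0.5 V/Å. Near that field the shift can overstate the case, so locate the onset from D.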